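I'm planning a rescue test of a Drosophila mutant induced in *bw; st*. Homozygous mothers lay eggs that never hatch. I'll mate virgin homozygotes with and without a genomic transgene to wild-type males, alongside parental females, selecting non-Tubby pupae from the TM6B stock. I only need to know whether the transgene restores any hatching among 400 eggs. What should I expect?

Stray heterozygous mothers could fake a rescue, but selecting against Tubby excludes them.

You are also using an old stock as your reference, and its private quirks can colour a result, as when a yeast strain's unnoticed antidote hides a spore-killing gene. The *bw; st* background can stop about half of embryos, apparently in their first mitosis. When measuring a partial effect, that calls for balancer sisters and embryo staging.

Your comparison, however, starts from zero. The background may reduce the number of rescued larvae, but it can't create any, and halving a successful rescue still leaves plenty. Go ahead and count after 48 hours at 25°C. Expect larvae from the parent, none from the mutant alone, and larvae from transgenic mothers if the construct works.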